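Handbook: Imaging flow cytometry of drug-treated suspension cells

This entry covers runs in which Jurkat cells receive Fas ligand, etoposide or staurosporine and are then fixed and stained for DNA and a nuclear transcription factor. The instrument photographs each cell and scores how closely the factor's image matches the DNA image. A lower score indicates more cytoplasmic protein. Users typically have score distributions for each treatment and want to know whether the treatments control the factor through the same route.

Add a channel for a related nuclear protein, and include it in every treatment tube. The score falls for both selective and nonspecific release, however many events you collect.

1. Choose a soluble paralog with similar size and resting distribution that is not expected to share the regulation. DNA dye, histones and lamins cannot do this job, because they can remain in leaky nuclei.

2. Collect matched early time points and gate on cells that excluded a fixable viability dye, since rupture obscures earlier differences.

3. Export background-subtracted total intensities from the cytoplasmic (C) and nuclear (N) masks. Calculate C/(C+N) for both proteins, using untreated replicates to establish ordinary variation.

4. Classify treatments individually, because selectivity with etoposide says nothing about Fas ligand. Movement of the factor alone is selective relative to the paralog. Movement of both is not specific to the factor.

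5. Confirm by fractionation, since masks become less reliable as cells shrink.

6. Take selective treatments forward to inhibitors and knockdowns. Under the others, an inhibitor could abolish the shift merely by preserving the cell.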